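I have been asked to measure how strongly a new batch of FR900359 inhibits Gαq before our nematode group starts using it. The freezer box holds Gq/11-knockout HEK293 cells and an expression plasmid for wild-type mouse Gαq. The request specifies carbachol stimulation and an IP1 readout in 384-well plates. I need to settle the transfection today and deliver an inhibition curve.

I will transfect the Gαq plasmid in the usual way and stimulate the cells' endogenous M3 receptors. Extra components become a concern when the Gαq comes from a nematode. Such a protein can give no signal alone, or with just the chaperone RIC-8A, or with just extra M3, yet respond when both are supplied. My construct encodes mouse Gαq, which needs neither, regardless of who uses the compound afterward.

At 48 hours, I will stimulate 50,000 cells per well in LiCl buffer for 40 minutes at 37 °C, titrating carbachol up to 100 µM. My response is stimulated minus unstimulated IP1. Experience with these systems differs among labs, so I will verify that it climbs with dose and beats empty vector in three independent transfections.

Then I will pick an agonist dose from that curve, titrate FR900359 and confirm inhibition by calcium mobilization. I will report the two potencies separately and label both as mouse values, since they do not establish potency against a worm protein.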